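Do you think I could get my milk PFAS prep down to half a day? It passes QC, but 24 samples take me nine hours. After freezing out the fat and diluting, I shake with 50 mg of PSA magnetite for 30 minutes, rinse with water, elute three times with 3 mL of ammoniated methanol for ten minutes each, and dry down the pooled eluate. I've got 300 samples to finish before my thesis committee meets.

Yes, four to five hours looks realistic. Drying 9 mL is probably your bottleneck, so try two 1.5 mL elutions of three minutes each, with vigorous mixing. For long-chain PFAS, also test 30 seconds of sonication in 2 mL of acetone, which can elute them from PSA magnetite without base and dries faster. Remove the water rinse thoroughly, since leftover water slows evaporation, and concentrate under nitrogen at 40 °C to about 0.5 mL (for acetone, nearly to dryness, then redissolve in methanol). If sensitivity allows, dilute and inject without evaporating.

Also try ten minutes of binding, freeze out the fat overnight, and use a rack that handles all 24 tubes together.

First compare old and new methods on triplicate spiked milk, including your lowest QC level, adding labelled standards after elution so losses show. Analyse one extra ammoniated elution separately. If it holds over 5%, keep that step. If recovery drops and that eluate is clean, restore the longer binding. One day's checking should save about 50 hours over your 13 batches.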